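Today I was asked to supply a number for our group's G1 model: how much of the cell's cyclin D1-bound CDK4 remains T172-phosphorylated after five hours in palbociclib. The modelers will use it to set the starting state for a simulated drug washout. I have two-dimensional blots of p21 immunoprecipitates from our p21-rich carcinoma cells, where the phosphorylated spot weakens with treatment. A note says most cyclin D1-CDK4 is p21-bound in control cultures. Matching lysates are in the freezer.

I could scale the whole pool by the drop on these blots, but that assumes p21 still samples the same complexes after treatment. The note only describes controls. Palbociclib apparently leaves phosphorylated, active CDK4 without p21, so the p21 precipitate can fade while the cyclin D1 precipitate keeps its phosphorylation and activity. My shortcut would start the washout with far too little competent kinase.

I need to measure the requested pool directly. I will divide each lysate between cyclin D1 and p21 antibodies, measure CDK4, cyclin and p21 recovery, and calculate the most acidic CDK4 spot over the sum of all CDK4 spots. The modelers get the cyclin D1 fraction, with recovery and activity per CDK4 alongside it. The p21 values stay separate.

I must also label that activity as capacity after washing. Inhibition in the cells will come from phospho-pRb over total pRb.

Since the redistribution is only an inference from qualitative work, I will deplete p21 and look for active cyclin D1-CDK4 in the supernatant before we build it into the model.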